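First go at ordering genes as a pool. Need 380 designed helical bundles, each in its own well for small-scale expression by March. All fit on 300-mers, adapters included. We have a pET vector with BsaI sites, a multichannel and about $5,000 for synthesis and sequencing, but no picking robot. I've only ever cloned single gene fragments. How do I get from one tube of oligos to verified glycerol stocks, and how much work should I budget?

I'd clone the pool, pick by hand and identify clones by barcoded sequencing. Budget six weeks, two of them hands-on, plus time for a second round.

Order with outer primer sites and BsaI overhangs matching your vector, avoiding internal sites. Amplify with a high-fidelity polymerase for about 12 cycles, since overcycling creates chimeras. Golden Gate into a cloning strain and plate after an hour's recovery, aiming for well over 10,000 colonies. Cloning can skew even a balanced pool, so scrape and sequence a dense spare plate to set your pick count.

Plan on picking about 1,500 into 96-well plates and freeze glycerol copies. PCR each culture with well and plate barcodes, then pool for nanopore sequencing. Pilot one plate first. You might get 300 perfect designs, but allow for only half of the 380. Rearray those, miniprep and transform BL21(DE3) for expression stocks.

Allow roughly $3,000 for the pool, primers and sequencing. Use the remainder to reorder missing designs as a smaller pool, or as gene fragments if few, because further picking mostly finds duplicates.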